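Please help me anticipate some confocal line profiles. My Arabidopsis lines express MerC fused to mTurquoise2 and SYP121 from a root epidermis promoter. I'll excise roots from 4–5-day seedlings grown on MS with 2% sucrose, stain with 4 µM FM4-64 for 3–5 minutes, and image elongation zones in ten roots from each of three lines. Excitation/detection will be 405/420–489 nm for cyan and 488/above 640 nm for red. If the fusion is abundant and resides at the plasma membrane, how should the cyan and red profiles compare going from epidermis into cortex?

An epidermal cell enters this procedure with the fusion already in its plasma membrane. Excision sends wound signals along the root and ends its supply from the shoot, but a few minutes is too short for substantial loss of an abundant membrane protein. Provided the root stays wet and uncrushed, that distribution should persist through mounting.

FM4-64 reaches the cell's outer surface first, inserts into the membrane and spreads through the walls towards the cortex. No Casparian strip blocks this route, although cortical labelling may be weaker after only 3–5 minutes. Endocytosis continues while the root waits on the slide, so red puncta can appear within minutes and become prominent over tens of minutes. Prompt imaging, with roots stained one at a time, keeps the plasma membrane dominant.

Cyan signal could also come from something other than the fusion. FM4-64 emits far to the red of 420–489 nm, making bleed-through negligible. Walls can fluoresce under 405 nm light, but young elongation-zone tissue is largely unlignified, and its background would have to rival an abundant, bright fluorophore to mislead. That is unlikely, even with 405 nm exciting mTurquoise2 below its optimum. A non-transgenic root at identical settings would establish the baseline.

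The profiles should show coincident cyan and red peaks at the outer epidermal surface and at the epidermis–cortex boundary. That shared boundary will normally appear as one peak, because the two membranes and thin intervening wall are not resolved, so cyan there does not imply cortical expression. Beyond it, cyan should fall to background, while red should still peak at membranes belonging only to deeper cells, probably with reduced height. Both channels should be low across vacuoles. The informative comparison is peak position, with overlap in the epidermis and red-only peaks further into the cortex.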